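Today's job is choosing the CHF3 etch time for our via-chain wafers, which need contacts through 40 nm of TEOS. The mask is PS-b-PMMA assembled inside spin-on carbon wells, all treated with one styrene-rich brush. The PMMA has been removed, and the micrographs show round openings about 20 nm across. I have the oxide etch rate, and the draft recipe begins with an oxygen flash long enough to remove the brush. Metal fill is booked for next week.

First I need a TEM cross-section of the polymer beneath an opening, because any oxide timing assumes exposed oxide. Our brush may have turned the walls PS-wetting yet left the TEOS preferring PMMA. In that case, PMMA blocks line the floor separately from the cylinder, and their PS partners fill the gap for tens of nanometers. The flash would stop inside this plug, risking unconnected vias.

I will set the directional oxygen time to measured thickness divided by in-hole etch rate, add overetch, and confirm that enough mask survives for the CHF3 step.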